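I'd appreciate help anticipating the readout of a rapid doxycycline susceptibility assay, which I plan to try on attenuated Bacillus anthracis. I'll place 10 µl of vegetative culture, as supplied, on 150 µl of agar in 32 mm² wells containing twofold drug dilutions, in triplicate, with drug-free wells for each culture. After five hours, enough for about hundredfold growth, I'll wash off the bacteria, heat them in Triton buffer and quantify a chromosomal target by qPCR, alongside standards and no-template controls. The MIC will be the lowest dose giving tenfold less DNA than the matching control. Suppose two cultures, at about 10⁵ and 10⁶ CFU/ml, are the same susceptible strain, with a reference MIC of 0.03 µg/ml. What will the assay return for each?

Both cultures should return an MIC of about 0.03 µg/ml, within the usual one twofold dilution either way, and both will read as susceptible.

The tenfold difference in density could matter if the heavier inoculum depleted the drug or ran out of room to grow. However, you are loading only about 1,000 and 10,000 CFU per well, and the higher figure is the usual spot for agar dilution testing. At 0.03 µg/ml, each well holds about 4.5 ng of doxycycline, or hundreds of millions of molecules per CFU even for the denser culture. Hundredfold growth brings the controls to roughly 10⁵ and 10⁶ CFU, which these wells can support.

Each culture is also compared with its own control, so starting number cancels. The denser culture will amplify about 3.3 cycles earlier throughout, but in both series fully inhibited wells will contain up to roughly a hundredfold less DNA than the controls. Both should therefore cross your tenfold threshold at essentially the same dose.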